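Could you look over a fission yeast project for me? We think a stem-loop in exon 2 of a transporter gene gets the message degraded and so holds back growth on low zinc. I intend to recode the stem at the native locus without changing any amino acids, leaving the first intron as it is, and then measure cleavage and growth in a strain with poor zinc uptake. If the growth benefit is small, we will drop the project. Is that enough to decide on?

Most people would recode the stem, see cleavage vanish and trust the growth result. In budding yeast BDF2, however, a synonymous edit that leaves no detectable Rnt1p product also creates a 3′ splice site that cells use. It rescues cells lacking BDF1 in 0.6 M NaCl less than a four-codon deletion does. Your first intron supplies the upstream 5′ splice site that such splicing needs.

Build a small in-frame deletion in the stem-loop alongside the recoded allele. Compare them at a zinc level giving clear but unsaturated rescue. Inspect the edit and its flanks for new 3′ splice site motifs just after a pyrimidine-rich tract. To find new junctions, run RT-PCR from upstream of the 5′ splice site to beyond the edit, and sequence the products.

Is this sure to settle things? The BDF2 behaviour is solid, but it isn't established that it carries over to fission yeast. A gap reliably flags an allele-specific effect, without telling you which allele causes it. If the two agree, use the recoded one, and keep the project open until you have compared them.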